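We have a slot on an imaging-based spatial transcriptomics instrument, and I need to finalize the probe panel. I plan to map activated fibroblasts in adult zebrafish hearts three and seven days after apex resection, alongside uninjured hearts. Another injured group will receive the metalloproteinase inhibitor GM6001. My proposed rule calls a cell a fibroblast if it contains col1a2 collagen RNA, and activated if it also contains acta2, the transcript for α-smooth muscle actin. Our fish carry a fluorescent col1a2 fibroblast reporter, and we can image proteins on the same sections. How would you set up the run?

Change the activation rule before ordering probes. In adult zebrafish regenerating after resection, acta2 RNA does not rise at either of your time points in fibroblasts and epicardium (the outer heart layer), measured together. The fibroblasts respond nonetheless, so your map would make an active wound look quiet.

1. Add probes for postnb, fn1a and fn1b. These activation genes rise strongly in that population after resection, and including them matters most. Keep acta2, and add tcf21 for fibroblasts and epicardium and fli1a for the lining of vessels and heart.

2. Image the reporter and align it with the transcript map. Use it to identify labelled fibroblasts. The heart's inner lining also transcribes col1a2, so that RNA alone would mix cell types.

3. Count reporter-positive cells in matched regions on days three and seven. Compare them with uninjured counts, treating each heart as one replicate. Expect an increase during regeneration.

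4. Quantify postnb and fn1a/b within the epicardial/fibroblast population, again relative to uninjured hearts. Analyse the inhibitor group separately.

5. Stain Acta2 protein alongside the reporter and a nuclear dye in a few uninjured, injured and treated hearts at day seven. Confirm that vessel walls are positive, mask them, and classify around 650 cells in each lower ventricle.

6. Give Acta2-positive, reporter-negative cells their own category. They increase at day seven when GM6001 blocks regeneration in these hearts. They are likely to be another cell type, although unlabelled fibroblasts cannot be excluded. Examine tcf21 and fli1a as a first attempt at identifying them.

7. Wherever co-labelling fails, write "Acta2+ cells of undetermined identity". Avoid "myofibroblast-like", which suggests a fibroblast identity that you have not shown.

Order the expanded panel, and build the activation map from reporter-positive cell numbers and postnb and fn1a/b expression.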